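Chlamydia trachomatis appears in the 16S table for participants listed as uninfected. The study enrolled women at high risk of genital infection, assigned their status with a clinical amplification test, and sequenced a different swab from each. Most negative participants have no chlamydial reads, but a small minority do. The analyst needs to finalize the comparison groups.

Where prevalence is high, most of these women may have missed infections. Do not delete the reads on the strength of the diagnostic's detection limit, because sampling site or low burden can keep organisms out of its tube.

1. Calculate the expected infected proportion of negatives, p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. Try several sensitivities. At 95%, with near-perfect specificity, expect about 9% at two-thirds prevalence but 0.3% at 5% prevalence. If your proportion fits, diagnostic misses suffice to explain it.

2. Confirm each case by replicate, species-specific qPCR on separately extracted cervical specimens, plus endometrial specimens if available.

3. Include blanks and women negative by both methods. The supporting evidence is limited, and similar positivity in these controls would undermine your confirmations.

4. Relabel confirmed women as infected, and retain the earlier labels for a sensitivity analysis. Never reverse a positive diagnosis because reads are absent.

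Suspect contamination instead when prevalence is low, blanks carry comparable reads, or reads cluster beside high-burden samples.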